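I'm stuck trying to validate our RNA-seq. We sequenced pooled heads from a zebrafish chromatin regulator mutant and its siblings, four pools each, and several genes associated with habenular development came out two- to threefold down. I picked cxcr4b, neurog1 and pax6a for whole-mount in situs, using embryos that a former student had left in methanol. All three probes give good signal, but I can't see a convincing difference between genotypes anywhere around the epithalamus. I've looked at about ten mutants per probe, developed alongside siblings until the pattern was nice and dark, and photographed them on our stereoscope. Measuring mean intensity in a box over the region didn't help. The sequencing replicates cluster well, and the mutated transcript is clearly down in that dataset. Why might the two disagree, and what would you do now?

Most likely your in situs can't see a change that size. Developing until dark plateaus the signal, and a stereoscope box mixes the tiny epithalamus with the tissue beneath.

There are four other possibilities worth checking:

- The change may be elsewhere. All three genes are expressed outside the habenula, and smaller eyes alone could lower pax6a. Look for falls in retinal genes and in more specific habenular markers such as gng8.
- Stages may differ, or the mutants may be delayed. Compare morphology and look for a generally younger expression profile.
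- The archived embryos may be too young. Around 28 hpf, the paired cxcr4b patches beside the midline are mainly pineal neurons, which can persist even when habenular progenitors are missing.
- The archived embryos may be mislabelled. Genotype some, since good signal only vouches for their RNA.

I'd collect fresh, genotyped embryos at the sequenced stage and run qPCR on three or four independent head pools per genotype. Include the mutated transcript and two reference genes that are stable in your dataset. Alongside, do HCR on 10 to 15 embryos per genotype, stained together, and measure habenular volume, cell number and intensity blind from unsaturated confocal stacks. Include cxcr4b at about 36 hpf, using a nuclear stain to exclude the pineal, and confirm with brn3a at 48 hpf. Without HCR, repeat the in situs in one tube, photograph as the pattern first emerges, and genotype afterwards.

If qPCR confirms the drop but the habenula is normal, the sequencing is right and the change lies elsewhere. If qPCR is flat too, revisit staging and dissection of the original pools.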